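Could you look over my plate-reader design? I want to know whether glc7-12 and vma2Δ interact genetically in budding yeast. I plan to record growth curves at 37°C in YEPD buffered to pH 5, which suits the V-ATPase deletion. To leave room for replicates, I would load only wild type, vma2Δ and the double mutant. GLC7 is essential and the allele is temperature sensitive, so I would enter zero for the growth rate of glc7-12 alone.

On rich medium buffered to pH 5, glc7-12 somehow grows at 37°C, while glc7-12 vma2Δ grows very poorly. Entering zero would erase that interaction from your analysis.

First spot ten-fold dilutions of glc7-12 and wild type on buffered and unbuffered YEPD, and incubate at 25°C and 37°C for at least three days. Mutant growth at 37°C only with buffer shows suppression. Then measure what happens in liquid, at both temperatures. Give up some replicate wells to glc7-12, and judge independent double mutants against both singles in the same microplate.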